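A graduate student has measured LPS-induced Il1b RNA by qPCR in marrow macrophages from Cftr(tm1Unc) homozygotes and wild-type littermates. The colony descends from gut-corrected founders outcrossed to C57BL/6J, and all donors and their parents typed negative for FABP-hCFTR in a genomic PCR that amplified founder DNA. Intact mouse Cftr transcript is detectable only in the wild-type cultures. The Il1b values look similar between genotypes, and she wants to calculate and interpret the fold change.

A macrophage can transcribe only the CFTR genes it inherits. When a knockout retains FABP-hCFTR, its macrophages express human CFTR despite the intestinal promoter, and a normal response says little about whether they need the channel. These donors did not inherit the transgene, and their mouse gene is disrupted. Both sources are gone, so the standard calculation answers her question.

With near-perfect amplification, a starting amount N grows to N × 2^Ct at the detection threshold. Because that threshold is fixed, N is proportional to 2^(−Ct). Dividing by a stable reference transcript cancels differences in input and gives 2^(−ΔCt), where ΔCt is the Il1b Ct minus the reference Ct. Dividing knockout by wild type then gives 2^(−ΔΔCt), where ΔΔCt is the mean knockout ΔCt minus the mean wild-type ΔCt.

She should use one ΔCt per mouse, calculate a confidence interval for the difference, and transform its limits in the same way. A narrow interval around one supports little effect of CFTR loss on Il1b under these conditions. A wide interval calls for more donors.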